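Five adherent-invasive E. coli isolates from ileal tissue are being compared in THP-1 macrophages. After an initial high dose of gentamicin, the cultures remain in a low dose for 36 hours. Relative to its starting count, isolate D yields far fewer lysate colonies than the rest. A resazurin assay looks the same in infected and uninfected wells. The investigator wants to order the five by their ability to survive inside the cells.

Question 1. Does D's low count show that macrophages kill it best?

Answer. No. D might leave the cells alive more often and then be killed by gentamicin. Individual dying macrophages can eject bacteria without noticeably changing a whole-well resazurin signal.

Question 2. Which measurement would help to separate these explanations?

Answer. At 34 hours, wash twice, plate the last wash to detect leftovers, and add medium lacking antibiotic. At 36 hours, plate the complete supernatant (S) and that well's lysate (L). Order the isolates by L/L0, where L0 is the starting count, and show S/(S+L) alongside. If D releases heavily, this assay cannot label it a poor survivor. Little release is consistent with clearance, but test earlier windows in separate wells too, because previous departures go uncounted.

Question 3. The supernatant's optical density stays flat. Does that exclude growth during collection?

Answer. It does not, because sparse bacteria can divide without measurable cloudiness. Whether naturally released bacteria multiply that soon is unsettled. For all five isolates, incubate macrophage-free supernatant and plate timed samples, or watch for division microscopically in the same medium. Use a briefer window if multiplication starts within two hours.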